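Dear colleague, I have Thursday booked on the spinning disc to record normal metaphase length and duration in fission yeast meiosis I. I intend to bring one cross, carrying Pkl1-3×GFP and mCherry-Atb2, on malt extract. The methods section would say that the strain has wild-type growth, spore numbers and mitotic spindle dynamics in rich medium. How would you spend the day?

Your only spindle evidence comes from mitosis. In fission yeast, this tagged motor passes all three of your checks, yet gives a prolonged meiosis I metaphase with a shortened spindle. Both your numbers would be off.

Give half of Thursday to untagged Pkl1, with the same tubulin marker and malt extract. Aim for 20 zygotes per cross, imaged every minute. Compare lengths and durations for assembly, metaphase and anaphase in turn. Use the tagged movies only for stages that agree, and let the untagged cross supply your metaphase values.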